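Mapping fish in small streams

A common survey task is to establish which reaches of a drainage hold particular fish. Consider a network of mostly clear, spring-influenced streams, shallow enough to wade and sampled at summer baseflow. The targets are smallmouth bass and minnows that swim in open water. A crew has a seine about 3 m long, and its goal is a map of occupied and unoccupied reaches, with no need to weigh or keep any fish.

The customary approach is to seine each reach and treat an empty net as an absence, which leaves many occupied reaches mapped as empty. Under these conditions, snorkeling typically detects such fish two to three times as often. Fish evading the net is one possible explanation, but the cause is not settled.

It is also tempting to return to the seine as soon as the view worsens. However, both methods detect less at murkier sites in these streams, and each must be judged against the other in the same water. Snorkeling may hold its advantage to about 1 m visibility, though evidence near that limit is thin.

Begin by measuring horizontal visibility with a Secchi disk. If it exceeds 1 m, have one or two snorkelers, depending on channel width, search 100–200 m between 0800 and 1800 hours. They should advance upstream at about 2 m per minute through all wadeable habitat, walking slowly and scanning the bed wherever a mask cannot be submerged. In unfamiliar streams, seine some reaches afterward, above all the murkiest.

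Snorkelers miss fish too. One workable allowance is two visits per season and an occupancy model whose detection terms are species, region, method, clarity, depth, depth squared, velocity and temperature, with species and habitat effects differing by method.

When conclusions rest on absences in unfamiliar conditions, run both methods twice, in alternating order, at 10–15 probably occupied sites, several with 1–1.5 m visibility. Verify some identifications by capture. Raise the cutoff if snorkeling leads only in clearer water, and keep the seine if it leads or adds fish.

The advantage shrinks below about 0.4 m mean depth and should not be assumed for cryptic fish or against larger seines. Choose capture when visibility is 1 m or less, the water is too shallow, or fish must be handled. Otherwise, snorkel first.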